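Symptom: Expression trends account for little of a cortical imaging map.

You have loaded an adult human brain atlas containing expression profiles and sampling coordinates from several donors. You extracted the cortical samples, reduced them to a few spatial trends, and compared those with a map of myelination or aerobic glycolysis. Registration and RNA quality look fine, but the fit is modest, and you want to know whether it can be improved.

Most people first add components or filter the cortical genes more strictly. Neither restores the information lost when the other structures were dropped. Cortex varies comparatively little in expression, and its gradients may be stretches of longer axes running through the brain. Partial least squares (PLS) maximizes covariance with position, so the large differences between structures can help locate those axes. The main fix is to fit the whole brain and select cortex afterward.

1. Restore subcortex, brainstem and cerebellum for every donor. Correct donor effects across structures together, since separate normalization erases the useful contrasts.

2. Put centered expression in X and standardized (|x|, y, z) in Y. The absolute value pools the hemispheres.

3. Select the component count by repeated tenfold cross-validation of coordinate prediction on 70% of samples. Test on the rest, and also hold out entire donors. Expect about three components and, with dense sampling, errors near a centimeter.

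4. Refit on everything and calculate T = XR, where R is the fitted rotation matrix. Look for roughly rostral-caudal, dorsal-ventral and medial-lateral patterns.

5. Now select the cortical samples. Interpolate their scores onto the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and targets within identical parcels.

6. For each map, fit target = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.

7. Run cortex-only PLS as a control and bootstrap the R² difference. Include spin tests and a coordinates-only baseline, because smooth maps can match through position alone.

8. Refit on genes shared with an independent dataset, apply the model there, and correlate regional scores. The third gradient may replicate less well.

Let step 7 decide whether the fix worked, as the benefit is known from one atlas and could partly come from having more samples. It is not established for PCA, and adult gradients transfer unreliably to prenatal tissue.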